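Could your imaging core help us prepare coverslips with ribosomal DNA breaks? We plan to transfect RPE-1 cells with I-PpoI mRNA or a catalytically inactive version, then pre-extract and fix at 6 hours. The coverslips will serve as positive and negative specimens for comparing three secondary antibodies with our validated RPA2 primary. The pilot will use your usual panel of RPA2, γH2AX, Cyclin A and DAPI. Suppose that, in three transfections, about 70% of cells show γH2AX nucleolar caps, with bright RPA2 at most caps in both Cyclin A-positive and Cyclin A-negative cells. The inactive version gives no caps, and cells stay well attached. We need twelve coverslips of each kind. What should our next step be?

These coverslips need to give you a bright, recognizable RPA2 structure in one specimen and its absence in the other. Caps in about 70% of cells across three transfections, with good attachment, would supply plenty of both.

The result that might give you pause is RPA2 in Cyclin A-negative cells, since extensive resection is usually associated with S and G2. Ribosomal DNA is a plausible exception, however. Persistent breaks move to the nucleolar periphery, where repair factors concentrate, and neighbouring repeats offer templates without a sister chromatid. Your pilot would not establish that mechanism, but your comparison does not depend on it. Even if some cells were assigned to the wrong phase, their RPA2 would be just as useful a target.

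Could the signal be something other than RPA2? Transfection stress is an unlikely cause because the inactive enzyme gives no caps. Nonspecific nucleolar staining should also appear in that control, and your primary is validated. Bleed-through from γH2AX would follow the caps, but that is unlikely with an established panel, and it should affect every comparably bright cap. None of these warrants another pilot.

The negative specimens may retain some fine RPA2 foci in S-phase cells, because replication-associated RPA survives pre-extraction. That is real signal, so it should not count against a secondary. The uncapped cells on positive coverslips are no obstacle either, since you will be measuring cap brightness against the surrounding nucleus.

Go ahead and prepare the twelve active and twelve inactive coverslips with the same mRNA dose, pre-extraction and six-hour fixation, giving four of each per secondary. I am confident they will suit the purpose. Distribute each transfection evenly among the three secondaries so that batch differences cannot pass for antibody differences, and use one coverslip from each set of four without primary to reveal that secondary's own background. The rest need only RPA2, the test secondary and DAPI.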